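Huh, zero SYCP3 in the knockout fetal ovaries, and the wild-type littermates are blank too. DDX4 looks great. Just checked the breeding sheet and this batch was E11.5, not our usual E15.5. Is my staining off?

Your staining is probably fine, because E11.5 is too early to expect convincing SYCP3. Mouse germ cells have only just colonised the gonad and are still dividing mitotically. They already express DDX4, but ovarian meiosis starts around E13.5, spreading from anterior to posterior. Strong DDX4 with blank SYCP3 in both genotypes fits that age, and says nothing yet about meiosis in the knockout.

I'd keep the protocol as it is and collect again at E15.5, counting noon on the day of the plug as E0.5. By then, many wild-type oocytes are in zygotene or early pachytene and should have clear threads. If you have a spare E15.5 wild-type section, include it in the next run as a positive control. Adult testis fixed the same way also works. Only if that control is blank would I troubleshoot, starting with the secondary antibody and imaging channel, then the antigen retrieval and primary aliquot.

If your question is whether the knockout enters meiosis on time, add an E13.5 to E14.5 collection and stain for STRA8 alongside SYCP3 and DDX4. Compare matching regions or sample the whole ovary, since the wave of entry can make a posterior section look delayed. If the knockout is still negative at E15.5 while its littermates are positive, E17.5 will help distinguish a delay from a block.

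For this batch, check any embryo photographs against the breeding sheet. At E11.5 the limbs are paddles and the gonads are thin ridges, whereas E15.5 embryos have separate digits and obviously different ovaries and testes. You can't reliably sex E11.5 gonads by eye, so run a sex PCR on leftover genotyping DNA if you haven't already, as some of these may be male.

Hang on to the slides, too. Counting DDX4-positive cells in sex-matched and stage-matched littermates will show whether the knockout starts with a normal number of germ cells, which is a useful baseline if you find fewer oocytes later.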